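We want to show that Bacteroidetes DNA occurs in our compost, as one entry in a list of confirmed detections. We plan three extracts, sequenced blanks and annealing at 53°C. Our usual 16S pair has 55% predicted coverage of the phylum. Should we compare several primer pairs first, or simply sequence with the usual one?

Best answer: You are viewing a mixture through a step that recovers some sequences better than others, which can mislead anyone inferring proportions or absence. In bacteria with extreme GC content, for instance, assemblies begun from short reads can omit real genes, possibly through library bias or collapsed repeats. With 16S primers, coverage doesn't even tell you which way the error runs. A poorly covered phylum can be overrepresented, so an abundance claim would need group-specific qPCR on the same extracts.

Your list, however, claims only detections. Unequal amplification may well raise or lower the Bacteroidetes share, but it cannot produce their sequences from DNA that contains none. Well-classified reads in your extracts, with clean blanks, earn the same entry whether inflated or depressed, and omission from the list asserts nothing. Sequence with your usual pair.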